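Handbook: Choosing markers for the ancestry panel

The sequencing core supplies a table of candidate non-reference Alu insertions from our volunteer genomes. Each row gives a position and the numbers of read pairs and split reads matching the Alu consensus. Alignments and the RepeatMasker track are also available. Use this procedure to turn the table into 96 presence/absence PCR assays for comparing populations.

1. Measure each library's fragment lengths from the alignments. Take an upper percentile as a cautious value for one fragment length.
2. Reject markers supported only by pairs if they lie within that distance of an annotated Alu. Ordinary fragments at the extremes of the size distribution can suggest insertions hundreds of bases away, so a small margin leaves you designing assays for empty sites.
3. Waive step 2 for long split reads with unique anchors. Their evidence is independent of fragment size, and the wide exclusion would cost many good markers. If your split reads are short, test some Alu-adjacent calls first.
4. Reject any marker within 200 bp of a 7SLRNA entry, whatever its support. These relatives of Alu match the consensus but are filed under srpRNA, so a SINE/Alu selection overlooks them.
5. Require two fragments on each side of pair-based calls, to guard against stray alignments.
6. Before ordering primers, plot call density by distance from both annotation types. The widths are provisional and should cover any excess.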